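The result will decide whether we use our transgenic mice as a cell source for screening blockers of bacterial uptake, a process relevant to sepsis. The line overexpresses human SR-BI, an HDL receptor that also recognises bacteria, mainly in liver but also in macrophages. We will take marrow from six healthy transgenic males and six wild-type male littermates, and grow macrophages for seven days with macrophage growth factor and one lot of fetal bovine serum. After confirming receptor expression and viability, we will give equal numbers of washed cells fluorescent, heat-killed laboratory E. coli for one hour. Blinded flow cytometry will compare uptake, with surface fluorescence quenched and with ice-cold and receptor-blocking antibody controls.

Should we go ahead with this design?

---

Overexpressing SR-BI in the liver strongly lowers circulating HDL, so the transgenic marrow comes from an animal with a different cholesterol supply and possibly altered adrenal steroid output. That could change phagocytosis in freshly collected macrophages regardless of their own receptor level. Here, however, precursors from healthy mice will divide and differentiate for seven days in the same serum lot. Their membranes will be largely new and the donor's lipoproteins and hormones diluted away, so I expect little of that history to persist.

Extra receptor could still alter cholesterol exchange with the serum during culture, and thereby change engulfment generally. But an effect built up over a week should largely survive brief antibody treatment, whereas uptake through the receptor should fall. The blocking control therefore separates the two, and the blockable portion is what a screen would need. Confirming expression also covers the possibility that the transgene is weak in cultured macrophages.

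Next I wonder whether transgenic cells might look brighter just because more bacteria stick to their surface. Quenching removes that external signal, and the ice-cold samples, which allow binding but hardly any internalisation, show whatever escapes the quench. Equal cell numbers and the viability check keep exposure comparable, and flow cytometry reads uptake per cell.

Macrophages also have several other receptors for E. coli, which could make the added contribution look small. Littermates share that background, though, and an increment too slight to see across six mice per group would be a poor basis for screening anyway. Heat-killed bacteria retain the lipopolysaccharide that SR-BI recognises and cannot multiply during the hour, so they are a fair probe of that increment.

I am fairly confident that this comparison will show whether the line supplies macrophages with useful receptor-dependent uptake. The differences between the donor animals are largely removed by common culture, and the remaining alternatives are covered by the existing controls. Go ahead with the design as planned.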